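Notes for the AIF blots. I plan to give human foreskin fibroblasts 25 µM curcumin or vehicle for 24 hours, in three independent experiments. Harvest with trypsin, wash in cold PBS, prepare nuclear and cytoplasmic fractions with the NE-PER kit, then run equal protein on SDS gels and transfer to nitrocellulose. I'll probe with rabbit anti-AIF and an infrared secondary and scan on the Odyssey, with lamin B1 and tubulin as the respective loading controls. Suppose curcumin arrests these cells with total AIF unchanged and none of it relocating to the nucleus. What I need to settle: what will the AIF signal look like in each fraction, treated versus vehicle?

AIF normally sits on the inner mitochondrial membrane, facing the intermembrane space. With no relocation, its position on these blots depends on where mitochondrial protein goes during extraction. NE-PER swells the cells, lyses them with detergent, pellets the nuclei and extracts that pellet with high salt. There is no separate mitochondrial fraction.

The main risk is that mitochondrial material pellets with the nuclei and is read as nuclear AIF. The spin is fast enough to sediment intact mitochondria, but the preceding detergent step releases much of their protein into the supernatant, and salt extracts membrane-anchored protein from the pellet poorly. Some carryover is still plausible, and infrared detection may well show it. To mimic translocation, however, it would have to be consistently greater after curcumin. Arrest can alter cell size and mitochondrial content, but with total AIF unchanged and reagent volumes matched to pellet size, a substantial difference is unlikely. The vehicle lane therefore sets the background. Tubulin cannot report mitochondrial carryover, so an inner membrane marker such as COX IV would be the way to identify the source of a prominent nuclear band.

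The cytoplasmic fraction should show a clear AIF band at roughly 62 to 67 kDa, equally strong in treated and vehicle samples relative to tubulin. That band represents mitochondrial AIF extracted by the kit and does not imply release into the cytosol of living cells. The nuclear fraction should show a weaker or undetectable band of the same size, again similar in both conditions relative to lamin B1. Both treated-to-vehicle ratios should be close to one, with no nuclear gain and no cytoplasmic loss.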